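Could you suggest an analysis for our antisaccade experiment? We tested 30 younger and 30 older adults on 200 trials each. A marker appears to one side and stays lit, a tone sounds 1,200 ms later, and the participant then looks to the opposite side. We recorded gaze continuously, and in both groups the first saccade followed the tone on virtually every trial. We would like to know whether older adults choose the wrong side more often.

Compare percent correct between the groups.

That average becomes hard to interpret when saccades start soon after the cue, because it then blends guesses, reflexive glances and lapses of the rule. The cue's pull peaks near 100 ms in urgent tasks, and reflex-like errors often come at 160–250 ms in unhurried human tasks. Your participants held fixation for at least 1,200 ms after the marker appeared. That brief pull had long passed, so there is no early dip in accuracy to separate out.

Count first saccades within 45° of the goal as correct and those within 45° of the marker as errors, listing other directions separately. Calculate correct / (correct + errors) for each person. Estimate the age difference and its confidence interval by logistic regression with a random intercept for participant.

Findings on error timing are mixed across labs, so check your latency range when you write it up, although your delay leaves a wide margin. Report the result as a comparison of how reliably the two ages follow the instruction after a wait.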